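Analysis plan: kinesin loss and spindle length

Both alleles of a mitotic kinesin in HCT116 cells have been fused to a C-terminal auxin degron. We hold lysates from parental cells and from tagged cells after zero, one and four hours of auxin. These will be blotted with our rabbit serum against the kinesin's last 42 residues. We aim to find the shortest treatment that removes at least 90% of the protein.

We will first require a band at the kinesin's apparent mass plus the tag in untreated tagged cells. Fusion can abolish a tail serum's binding, even after denaturation, so empty lanes could mimic complete knockdown. Replicate blots, including parental lysate, will therefore receive the serum and a motor-domain antibody. If only the latter detects the fusion, it will supply all depletion measurements. If neither does, we will report expression as unconfirmed. Only with a detectable fusion will we calculate depletion as 1 − (treated / untreated), using loading-normalised signals in the linear range.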